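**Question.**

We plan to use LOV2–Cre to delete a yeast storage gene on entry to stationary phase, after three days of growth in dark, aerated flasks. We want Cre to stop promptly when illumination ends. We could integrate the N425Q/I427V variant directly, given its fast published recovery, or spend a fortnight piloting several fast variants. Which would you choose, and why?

**Model answer.** Direct integration relies on substitutions leaving everything but their advertised property intact. Residues often serve several functions, so resting behaviour can change as well. Replacing a phosphorylated serine of phospholipase D1 with alanine, for instance, reportedly eliminates even unstimulated activity, for reasons unknown.

Here the resting function is keeping Cre off. Any failure would delete the gene cumulatively during growth, and defects acquired then would be blamed on its loss in stationary phase.

I would pilot. Recovery mutations in LOV2 fusions should be expected to raise dark activity, possibly by weakening the fold that restrains the Jα helix, and this variant can leak markedly. Laboratories disagree, so our construct needs testing. Grow each candidate, including T418S, beside the parent for all three days, with and without final illumination. Drop leaky or unresponsive ones. Compare the rest at pulse periods of 10 and 60 seconds and 10–50% illumination, and choose by deactivation relative to the parent, which may improve much less than isolated-domain rates suggest.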